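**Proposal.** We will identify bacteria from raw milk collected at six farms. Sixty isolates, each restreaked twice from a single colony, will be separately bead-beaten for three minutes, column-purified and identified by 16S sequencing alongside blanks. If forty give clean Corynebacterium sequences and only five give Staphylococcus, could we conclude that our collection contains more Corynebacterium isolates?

**Review.** A low count following a step that must open cells gives me pause, because enclosed material can pass for missing material. Staining intact T cells, for example, overlooks their internal stores of the receptor TIM-3. In mixed milk pellets, beating without enzymes can understate Staphylococcus, Streptococcus and Shannon diversity, probably because some walls stay whole. That finding varies by laboratory and needs checking in community studies.

The distortion requires organisms to compete for shares of the reads, however. Each of your tubes contains one purified isolate, which counts once however much DNA it releases. Partial lysis cannot change its sequence. Your conclusion about the collection would stand, so proceed with the extraction as written.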